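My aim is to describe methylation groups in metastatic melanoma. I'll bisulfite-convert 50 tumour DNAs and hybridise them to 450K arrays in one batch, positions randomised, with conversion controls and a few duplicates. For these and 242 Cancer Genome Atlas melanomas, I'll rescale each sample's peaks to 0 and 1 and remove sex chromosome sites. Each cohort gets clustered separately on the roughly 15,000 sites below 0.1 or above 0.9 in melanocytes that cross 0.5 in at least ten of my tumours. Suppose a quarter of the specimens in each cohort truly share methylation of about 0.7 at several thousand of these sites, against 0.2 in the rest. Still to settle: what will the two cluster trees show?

The step I want to think through first is the rescaling. Peak-based correction suits material in which most sites are nearly unmethylated or nearly fully methylated, giving two clear anchors. Melanoma has mixed cell populations, copy number changes and broad methylation loss, so does it still supply them? Across the whole array it generally does, although the upper peak can broaden. Several thousand intermediate sites are only about one percent of the probes and will not become an anchor. Even if the peaks sat at 0.1 and 0.85, rescaling would turn 0.2 and 0.7 into about 0.13 and 0.8, preserving the contrast.

Next I wonder whether the filter could discard the signal. A quarter of my cohort is twelve or thirteen tumours, against a requirement of ten. That margin is modest, but 0.7 is well above 0.5 relative to array noise, and it is already the level in the specimens, so I needn't discount it again for stromal DNA. The informative sites should survive.

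Could processing create competing clusters? My samples share one batch with randomised positions, and clustering the cohorts separately keeps any offset between them out of the trees. The Atlas has its own internal batches, but I would roughly expect shifts of a few hundredths. A difference of 0.5 at 3,000 sites contributes 750 to squared distance, whereas a shift of 0.05 at all 15,000 contributes about 38. Batch would need to move every site by over 0.2 to compete, which is implausible for arrays passing quality control.

I expect both trees to show a distinct, highly methylated branch holding about a quarter of the specimens, twelve or thirteen of mine and about sixty from the Atlas, defined by largely the same sites. My duplicates should pair closely, with other biological variation and minor batch effects shaping the remaining branches.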